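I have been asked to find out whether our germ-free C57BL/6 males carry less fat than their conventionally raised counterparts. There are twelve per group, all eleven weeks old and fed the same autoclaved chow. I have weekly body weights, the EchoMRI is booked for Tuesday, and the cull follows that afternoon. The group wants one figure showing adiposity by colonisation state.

The natural first move is to plot scanned fat in grams, perhaps with body weight corrected for the caecum. But a germ-free caecum weighs about 3 g, rivalling all the fat in the mouse, and the scanner seems to count a variable share as fat. Anything from a little to nearly half of the reading could be spurious, and correcting body weight leaves that untouched. Rescanning without the caecum is no cure, since it can raise readings in conventional mice.

So my figure will show dissected fat. I will weigh each mouse, then remove and weigh its full caecum, which would give the group away. A colleague who sees neither labels nor caeca will dissect and weigh interscapular brown, inguinal and visceral fat along fixed boundaries.

For each depot I will fit grams = intercept + group effect + slope × live lean mass, so Tuesday's scan is still useful. The caption will call these weights an index of adiposity. Evidence for the artefact is limited, so I will also check whether germ-free scans run high at equal summed depot mass.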